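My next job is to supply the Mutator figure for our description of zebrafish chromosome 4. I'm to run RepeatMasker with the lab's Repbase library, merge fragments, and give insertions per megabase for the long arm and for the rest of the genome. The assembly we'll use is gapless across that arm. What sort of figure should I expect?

Missing sequence would normally bother me on such a repetitive arm, but this assembly has no gaps there. I'm less comfortable that I would be reporting an identity that I never determined. A program that matches things to a catalogue repeats the catalogue's names, so one misfiled item becomes an error as large as that item is common.

My catalogue is Repbase, and I recall that its zebrafish Mutator entries don't hold up at the protein level. Even the supposedly autonomous ones fail to align with real Mutator transposases. Unless our release differs, I expect thousands of raw hits across the genome, possibly with no confirmable Mutator among them. Any enrichment on the arm would belong to repeats of unknown affinity.

I'll therefore test each family for the Mutator catalytic domain before calculating densities. That means translating each consensus in six frames, comparing it with trusted Mutator, hAT and P transposases other than these entries, and checking the DDE residues and nearby blocks by profile alignment. I'll include known divergent Mutator elements, withheld from my references, to see that the test isn't too harsh. Only validated families get a Mutator density. If there aren't any, I'll hand back "none confirmed", with the raw count as a footnote.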